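You might see blood progenitor cells multiply after receiving a signaling protein on lipid-protein nanodisks, and conclude that the protein did it all. You would be overlooking the disks. Even empty ones can increase cell numbers over buffer, although we don't know why.

Now take fruit flies. Overproduce an enzyme in their clock cells, and activity may shift between day and night. But unrelated proteins can do that too, possibly because making extra protein strains the cell. Parental controls, which make none, can't tell you so.

Both comparisons test an entire package and then congratulate one component.

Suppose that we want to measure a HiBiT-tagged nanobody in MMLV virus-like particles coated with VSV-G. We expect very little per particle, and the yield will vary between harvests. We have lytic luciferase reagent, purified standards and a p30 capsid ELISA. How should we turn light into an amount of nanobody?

We have a package again, and any baseline that discards all of it will hand its effects to one component. The particle is our disk, or our burden of extra protein, and the tag is our favored component.

As it happens, these particles give light in the lytic assay with no tag at all. Buffer and untransfected medium won't show it, so either would have you overestimating the nanobody, or inventing it.

So make three independent lots with untagged nanobody, and handle them exactly like the tagged ones. Subtract buffer and stay in the linear range. Multiply the untagged reading by the ratio of tagged to untagged p30 input, and take that away from your tagged reading. Go to the standard curve only if what remains exceeds three standard deviations of the untagged lots at that input.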